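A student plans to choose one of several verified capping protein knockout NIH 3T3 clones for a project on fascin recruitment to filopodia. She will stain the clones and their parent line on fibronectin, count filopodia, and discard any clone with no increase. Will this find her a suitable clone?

1. What should she expect on fibronectin?

The knockouts will have abundant stress fibers and enlarged, more numerous focal adhesions, without the filopodia she wants.

2. Why is that no reason to discard them?

The coating conceals the phenotype. These same cells grow plenty of filopodia on bare glass or poly-L-lysine.

3. How should she choose?

She should also seed clones and parental cells on one of those surfaces, match serum and plating time, and fix gently. She should keep a clone that clearly exceeds the parental count there.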